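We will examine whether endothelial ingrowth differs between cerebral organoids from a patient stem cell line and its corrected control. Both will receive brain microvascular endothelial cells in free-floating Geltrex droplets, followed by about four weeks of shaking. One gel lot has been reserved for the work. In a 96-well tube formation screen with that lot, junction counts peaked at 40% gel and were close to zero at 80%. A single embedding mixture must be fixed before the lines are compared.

The natural first choice is the screen's best concentration, or a compromise near 60%. Either risks losing droplets. Although 60% gives well-branched networks, it is borderline for surviving collection and agitation. The screen also undervalues firmer gel because it contains no tissue. Around a growing organoid, the gel gradually breaks down and brings the endothelial cells to the surface, where they connect and grow inward.

Both lines will accordingly start in 80% Geltrex, with 50,000 endothelial cells per 25 µL droplet. We will not default to nearly undiluted gel, which releases cells later and gives sparse, discontinuous vessels.

Breakage rates are poorly documented and may depend on the lot. A preliminary run will therefore bracket 80% with 70% and 90%, using both lines, equal cell density and our actual handling and shaker. Droplet survival and area will be logged at each feed. At day 40, we will score CD31 coverage, junction density and free ends, and check penetration in sections. Further dilution requires both inadequate networks on the organoids at 80% and survival of the weaker droplets.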